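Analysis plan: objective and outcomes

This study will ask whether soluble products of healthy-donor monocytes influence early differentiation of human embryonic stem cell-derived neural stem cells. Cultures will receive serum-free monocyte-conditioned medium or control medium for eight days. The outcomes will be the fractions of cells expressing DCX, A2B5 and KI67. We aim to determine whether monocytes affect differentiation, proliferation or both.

Base the primary analysis on cells below passage 10 in KnockOut DMEM/F-12 with 2% B27. In at least one line of this type, DCX and A2B5 increase in that medium but remain unchanged in Neurobasal/B27, while KI67 decreases in both. Neurobasal data alone could therefore suggest a purely proliferative effect. At passages 20–30, that line retains its DCX response but lacks the A2B5 response, so neither bases nor passage ranges will be pooled.

For each donor, we will compare 5%, 12.5% and 25% conditioned medium with matching, identically incubated cell-free medium. Absolute counts will accompany fractions, because reduced growth or survival of other cells can inflate a percentage.

Flat markers will trigger a single-plate repeat with low-passage cells in both bases, given 25% conditioned medium, 25% cell-free medium or a known differentiation inducer and counted on day 8. If neither base responds, we will report a negative for these conditions only once the inducer works and the monocytes are viable. If conditioned medium raises either marker, we will adopt a responding base and report any dependence on it.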